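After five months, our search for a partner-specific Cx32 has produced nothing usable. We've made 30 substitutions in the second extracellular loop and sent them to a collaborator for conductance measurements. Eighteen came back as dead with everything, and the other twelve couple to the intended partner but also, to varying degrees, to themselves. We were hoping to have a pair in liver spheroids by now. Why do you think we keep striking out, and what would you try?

My best guess is that you're asking single substitutions to do a job that needs matched changes on both sides. The same loop contacts support self and partner docking, so mild changes preserve both and harsh ones destroy both. A useful half may therefore be among your eighteen dead variants, lacking only a complementary partner. For example, docking-defective Cx32 N175D can pair with Cx26 D179N.

The next likeliest problem is folding or trafficking, since Cx32 loop mutants are often retained inside the cell. For those, go back to gentler substitutions and leave the conserved cysteines and buried residues alone. Third, some may dock but stay closed, which means moving to other positions. Also ask your collaborator for the mock controls, because native coupling could explain the weakest self signals. That would call for connexin-deficient cells, or Cx38 antisense in oocytes.

Ask which cells they used, too. An engineered connexin can self-couple in Xenopus oocytes yet show no detectable self-coupling in mammalian cells, though this may not apply to Cx32. If they used oocytes, retest the best of the twelve by dual patch clamp in HEK cells lacking Cx43 and Cx45 before redesigning them. Keep any pair that couples while both self pairings stay at untransfected background.

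At your bench, I'd first spend two weeks imaging all thirty alongside wild type, alone and mixed with the partner. Intracellular retention points to trafficking, surface protein without plaques to docking, and plaques without current to a closed channel. Use surface biotinylation for unclear cases, since undocked protein can be hard to see.

Then take the variants that reach the surface without docking and design compensating partners from the Cx26 and Cx32 structures. Try making one side more positive and the other more negative, so each repels itself. Also rank the twelve working variants by partner-to-self conductance at matched expression in mammalian cells, and combine changes from the best three. Screen in house by dye transfer or flow-based docking, sending only the winners for recording. Include wild-type Cx32 and Cx26, because hepatocytes express both, and expect to knock them out if your subunits mix with them.

If two rounds yield nothing, try loop swaps or the engineered Cx34.7/Cx35 pair, checking it against liver connexins first. Meanwhile, put your most selective variant into spheroids, since a tenfold preference may be enough for a pilot.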